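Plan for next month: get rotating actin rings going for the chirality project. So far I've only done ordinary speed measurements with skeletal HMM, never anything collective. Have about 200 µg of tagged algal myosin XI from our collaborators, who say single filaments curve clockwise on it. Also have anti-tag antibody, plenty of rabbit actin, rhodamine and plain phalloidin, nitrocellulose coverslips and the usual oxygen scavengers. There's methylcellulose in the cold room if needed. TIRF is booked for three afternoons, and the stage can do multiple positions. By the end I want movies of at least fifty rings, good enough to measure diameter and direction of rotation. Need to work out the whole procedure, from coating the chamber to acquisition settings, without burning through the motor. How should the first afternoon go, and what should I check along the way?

Use the first afternoon to confirm curved gliding, then find the actin density that gives rings. Aim for moderate coverage, roughly 15 filaments/µm². Filaments must meet to form rings, but crowding seems to hold them in streams along the loading flow. Treat these amounts as starting points, since your motor's optimum may differ.

Beforehand, prepare phalloidin-stabilised actin, mixing rhodamine filaments with plain ones at about 0.5% for counting, or 5% for brighter movies. Make six 10 µl chambers. At 0.1 mg/ml, each uses only 1 µg of myosin, so keep the rest in small frozen aliquots.

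- Use 25 mM HEPES pH 7.4, 25 mM KCl, 4 mM MgCl2, 1 mM EGTA and fresh DTT. For running buffer, add 3 mM ATP, scavengers and, ideally, ATP regeneration.
- Coat with 0.1 to 0.2 mg/ml antibody, block with 1 to 10 mg/ml BSA, then add myosin. Allow five minutes each, washing with three volumes after every step.
- In the first chamber, run about 20 nM fully labelled actin. Look for smooth gliding with a consistent curve. If tracks are straight, try more motor. If filaments stall, block dead heads with sheared plain actin and wash with ATP.
- Next, bind 1, 2.5 and 5 µM mixed actin without ATP, loading with a cut tip. Rinse out unbound filaments, which can sustain streams. For density, divide the labelled count by both area and labelled fraction.
- Add running buffer, seal and watch the chambers side by side for 20 minutes, or an hour or more if gliding is slow. Score after ten minutes, since early rings can dissolve.

If filaments only circle independently, add more actin. If streams persist, reduce the actin and check the rinse before doubling the motor. Methylcellulose can destabilise rings, so try 0.2 to 0.3% in a spare chamber only if the surface stays sparse.

Once rings settle, record five to ten positions, finishing each movie before moving. Start with 30 seconds at 10 to 20 frames per second, low 561 nm power and pixels of 100 to 160 nm. Time projections give diameter, and several filaments per ring give direction. Image an asymmetric mark to check for mirroring, and note which side you view from, since either can reverse apparent handedness.

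Refine the best condition on the second afternoon, and use the third to complete your fifty rings across at least three chambers.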